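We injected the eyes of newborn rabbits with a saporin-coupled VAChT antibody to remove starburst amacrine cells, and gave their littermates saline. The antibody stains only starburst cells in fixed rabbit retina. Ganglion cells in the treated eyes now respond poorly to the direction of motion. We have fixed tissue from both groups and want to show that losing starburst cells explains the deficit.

Staining reflects binding in fixed tissue. Death reflects uptake and vulnerability in living cells, so staining cannot tell you which layers to count. Horizontal cells can be depleted as severely as starburst cells while most ganglion cells survive.

It follows that you need vertical sections spanning every layer. Stain for ChAT and calbindin, checking rabbit labeling in controls. For each class separately, the surviving fraction is treated density / control density, and loss is one minus that. Rabbits may escape this damage, but if horizontal cells are depleted or uncounted, attribute the deficit only to the treatment.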